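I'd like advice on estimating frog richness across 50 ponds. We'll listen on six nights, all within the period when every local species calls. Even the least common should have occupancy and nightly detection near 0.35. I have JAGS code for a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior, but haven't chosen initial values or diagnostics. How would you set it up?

Missing the early or late breeders is the standard concern with frogs, and your timing removes it. I would think about the nesting of your unknowns, with one all-or-nothing choice sitting above dozens of smaller ones. An algorithm that revises them one by one can't reverse the big choice until it has undone all the small ones, so it may keep whatever it started with.

For you, dropping a hypothetical frog from the community first requires emptying it from all 50 ponds. That probably accounts for the trouble with intensive surveys, but it is unproven. Yours is certainly intensive, as a scarce frog escapes notice with probability about 0.68^50, practically zero. Your richness interval might thus reflect the initial values, and look falsely tight if they all match.

Under this prior, it's when almost no species are missed that indicators crawl and richness R-hat is worst, exceeding 1.5 or even reaching infinity. Patchy data tend to give vague, often inflated totals instead. Start one chain with only the frogs you heard, another with half the augmented species, and a third with them all. Assess the hyperparameters first, then view each richness trace. If plateaus persist, describe them with your estimate, without assuming that a longer run would remove them.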